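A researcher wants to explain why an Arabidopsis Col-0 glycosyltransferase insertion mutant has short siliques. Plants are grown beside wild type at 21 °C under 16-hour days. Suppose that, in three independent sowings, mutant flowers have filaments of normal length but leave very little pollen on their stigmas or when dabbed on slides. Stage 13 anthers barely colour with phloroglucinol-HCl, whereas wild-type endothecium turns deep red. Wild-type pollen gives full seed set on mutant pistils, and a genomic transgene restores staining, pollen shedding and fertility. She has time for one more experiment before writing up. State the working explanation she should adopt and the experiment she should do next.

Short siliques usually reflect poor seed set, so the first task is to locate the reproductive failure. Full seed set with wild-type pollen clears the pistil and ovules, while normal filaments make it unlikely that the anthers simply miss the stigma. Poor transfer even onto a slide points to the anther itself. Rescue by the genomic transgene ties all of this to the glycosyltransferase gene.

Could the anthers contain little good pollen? They could, and stigmas and slides would look the same whether grains had died or were shut inside. The pale endothecium makes trapping tempting, since its lignified bands help to open the anther. But phloroglucinol chiefly detects coniferaldehyde residues, so a wall can lose its colour while keeping its lignin and its function. Nor does joint rescue show that one trait causes the other, as a single enzyme may be needed in two tissues. With opening and contents both unexamined, she would risk blaming a wall that works.

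She should adopt only the explanation that too little pollen reaches the stigma, for a reason still undetermined, and describe the staining as suggesting altered lignin content or composition. The remaining experiment should be toluidine blue sections of mutant and wild-type anthers across stages 11 to 13, in three biological replicates. She can claim failed dehiscence if the anthers stay closed or open late with sound pollen inside. If they open on schedule and the grains have collapsed, she should report pollen abortion.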